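A crowd of near matches can keep a limited resource from its proper use. The enzyme Cas12a, for example, finds a DNA target using a guide RNA. Unrelated DNA delays it at partial matches, and some guides suffer more, probably because they linger there. Having the target present does not ensure that it gets the enzyme's attention.

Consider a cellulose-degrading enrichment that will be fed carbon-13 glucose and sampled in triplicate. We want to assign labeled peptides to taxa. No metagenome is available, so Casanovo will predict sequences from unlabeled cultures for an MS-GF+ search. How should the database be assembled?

Many similar candidates will contend for single assignments, so the right one can be present and still lose. Each spectrum corresponds to the enzyme, and incorrect predictions of the same mass to the partial matches. Having been fitted to these spectra, they can outscore true peptides and pass false discovery control. Active taxa then lose their labeled peptides.

Cas12a eventually moves on, but a misassigned spectrum stays misassigned, and discarding the match does not recover the true one. Therefore pool the predictions and keep only those scoring above 0.99 before searching. Search them as intact peptides, with cleavage disabled, at a 1% false discovery rate. Some correct sequences will be discarded, but more can be freed from competition.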